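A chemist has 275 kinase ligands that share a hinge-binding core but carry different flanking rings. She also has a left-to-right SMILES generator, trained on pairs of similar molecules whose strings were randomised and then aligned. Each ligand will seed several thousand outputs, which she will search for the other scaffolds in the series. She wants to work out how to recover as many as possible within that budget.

Alignment makes source and target strings often begin identically. Training therefore rewards copying early tokens, probably pushing edits later. Recovering a sibling scaffold requires an intact core and altered flanking rings, so the core belongs first. Canonical or arbitrary starts often reverse that arrangement.

It follows that she should shuffle atom numbering, write noncanonical SMILES and keep, per ligand, the string that opens with the core and completes it soonest. Forcing that opening during decoding may help further if variable sites stay open. This mechanism is inferred, so she should check core retention and recall against canonical inputs.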